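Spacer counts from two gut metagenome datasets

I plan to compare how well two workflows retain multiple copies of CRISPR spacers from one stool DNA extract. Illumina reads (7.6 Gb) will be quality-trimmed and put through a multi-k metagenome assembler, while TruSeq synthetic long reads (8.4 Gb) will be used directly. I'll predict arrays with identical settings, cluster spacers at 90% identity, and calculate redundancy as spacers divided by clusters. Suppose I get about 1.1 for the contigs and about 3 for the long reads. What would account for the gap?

I find it easiest to follow one spacer from the tube to the final count. It sits in the same array in many cells of an abundant strain, so the extract holds many identical copies. In the Illumina workflow, those copies are fragmented, sequenced and merged into one path through the assembly graph. Whether it was sampled ten times or a thousand, the spacer usually emerges once.

In the synthetic long-read workflow, each long molecule is reconstructed within its own barcoded pool. Copies in different pools remain separate reads, so the same spacer is counted again each time its locus is sampled.

I wonder whether the particular assembler could be responsible, since CRISPR repeats can break contigs and assemblers separate strains differently. That could noticeably change how many distinct spacers are recovered. But losing an array generally removes both spacers and clusters, leaving their ratio near one. To close this gap, an assembler would have to output each spacer about three times, whereas standard metagenome assemblers all merge identical sequence. I would expect shifts of roughly tenths.

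So I would attribute the gap to assembly collapsing repeated observations that the long reads retain. A value of 1.1 means nearly one representation per spacer, while 3 mainly reflects average sampling depth of the detected spacers, pulled upward by abundant organisms. It does not imply three copies per genome or three times the diversity. Mapping the Illumina reads back to the arrays should recover the abundance information missing from the contigs.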